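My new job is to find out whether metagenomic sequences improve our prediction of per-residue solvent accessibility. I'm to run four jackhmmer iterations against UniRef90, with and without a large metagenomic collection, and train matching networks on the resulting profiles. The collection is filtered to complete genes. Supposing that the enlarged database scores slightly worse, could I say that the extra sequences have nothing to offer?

Fragments are the standard worry with metagenomes, but the filter deals with those.

What strikes me is that the search chooses its next recruits using its previous ones, and I inspect only where it finishes. A richer pool supplies more stepping stones, so equal numbers of steps can carry it further from home. The enlarged arm might reach relatives with different exposed surfaces. I would then reject useful close homologs because of the distant ones that followed them.

Late PSI-BLAST rounds can worsen secondary structure prediction, probably by diluting the query's signal. The record across labs is mixed, and my tool and target both differ, so I can only suspect it here.

Before judging the collection, I must check whether early profiles beat late ones. For each database, I'll keep raw log-odds from every round and compare single rounds with rounds 1 and 2 stacked, over several seeds on validation chains. Then I'll compare the databases on held-out chains, each at its own best setting.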